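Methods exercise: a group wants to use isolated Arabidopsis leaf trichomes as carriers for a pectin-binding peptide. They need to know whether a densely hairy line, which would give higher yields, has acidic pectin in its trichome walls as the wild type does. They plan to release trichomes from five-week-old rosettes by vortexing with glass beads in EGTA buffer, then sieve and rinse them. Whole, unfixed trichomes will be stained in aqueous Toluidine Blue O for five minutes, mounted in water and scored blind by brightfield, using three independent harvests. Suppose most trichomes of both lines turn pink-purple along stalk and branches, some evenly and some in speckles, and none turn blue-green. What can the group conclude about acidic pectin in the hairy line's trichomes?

Toluidine Blue O is a cationic dye that shifts to pink-purple when it stacks on closely spaced negative charges. In a plant wall, the usual source is the free carboxyl groups of pectin, while lignified or phenolic walls tend towards blue-green. Here the pink-purple extends along stalk and branches in both lines, with blind scoring and three harvests.

EGTA releases the trichomes by removing calcium, which also loosens pectin cross-links and may extract some polymer. Such loss would weaken staining, so it cannot explain away a positive result. Removing calcium may also expose carboxyl groups to the dye, but those groups were already acidic. EGTA is itself anionic, yet it is small, is rinsed away and offers no polymer on which dye could stack. Some ester removal by wall enzymes during handling is possible, but the isolated trichome is the material the group intends to use.

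The glass beads can scrape the cuticle as well as detach the cells. Since the cuticle restricts entry of aqueous dye, uneven abrasion could produce speckles, as could the surface papillae. Even and speckled staining therefore need not reflect different pectin distributions, and the occasional unstained trichome may just be better sealed. Abrasion can reveal an acidic wall but would not create one.

Vortexing also releases leaf debris, although sieving and rinsing make it an unlikely explanation for colour following the whole cell outline. Nucleic acids in unfixed cells can take up dye, but should mainly mark the contents. Other acidic wall polymers could contribute, though pectin is much the likeliest source in this wall. Mounting in water preserves the colour shift that dehydration could diminish.

The group can reasonably conclude that the hairy line's isolated trichomes contain acidic pectin, as the wild type's do, and can proceed with that line. I am fairly confident of this qualitative reading. It does not establish equal amounts or equal access for a larger molecule, so loading capacity should be judged with the peptide itself when they make the carriers.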